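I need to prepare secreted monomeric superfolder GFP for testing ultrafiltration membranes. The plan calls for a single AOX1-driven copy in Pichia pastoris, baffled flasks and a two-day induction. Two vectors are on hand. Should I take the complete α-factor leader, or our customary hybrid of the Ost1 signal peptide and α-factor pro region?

The second doubles up on solutions to one problem, which can mean paying for a part that is no longer needed. This GFP benefits from the pro region mainly during posttranslational entry into the endoplasmic reticulum, and Ost1 takes it in cotranslationally. In wild-type Saccharomyces cerevisiae, the hybrid can fall behind Ost1 alone as Vps10 sends more to the vacuole.

For that penalty to matter, the host must divert appreciable GFP. Mine is Pichia, where vacuolar GFP is negligible. There the hybrid leaves little of this protein in cells and outperforms the complete leader.

I'll use the customary hybrid and induce as planned. Leader results vary among labs and proteins, so I'll confirm yield and size on my routine harvest gel, saving a comparison of both leaders with Ost1 alone for any new protein.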